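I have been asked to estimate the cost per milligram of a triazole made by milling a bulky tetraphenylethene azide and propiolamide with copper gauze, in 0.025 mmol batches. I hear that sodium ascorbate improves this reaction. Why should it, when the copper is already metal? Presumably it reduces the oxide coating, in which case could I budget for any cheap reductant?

I should separate the effect from my story about it. Gauze alone gives around a tenth of the theoretical product in three hours. Ascorbate roughly triples that, and eight hours with it more than doubles the yield again. It also leaves the gauze visibly etched, whereas without it the metal just fragments.

Etching would fit my idea that Cu(I) is drawn out of the oxide and kept reduced. But it would also fit the solid working as a grinding aid and baring fresh copper. My explanation is only a candidate, then, and too weak a basis for pricing a substitute reductant.

The cost depends on yield whichever is right. Cost per milligram is batch cost divided by product mass, so using the short, plain run would inflate the starting-material contribution about sixfold or more. Against that saving I must count a little ascorbate and five extra hours of mill time.

I will cost each batch with 5.0 mg of sodium ascorbate, which is 1.0 equivalent, and eight hours of milling, and divide by the mass isolated under those conditions.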